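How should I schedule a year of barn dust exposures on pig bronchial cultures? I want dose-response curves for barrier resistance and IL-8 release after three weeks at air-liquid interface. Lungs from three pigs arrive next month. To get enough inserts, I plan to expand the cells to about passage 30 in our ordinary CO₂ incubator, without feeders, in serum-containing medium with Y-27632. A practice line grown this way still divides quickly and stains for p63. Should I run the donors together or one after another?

The usual plan is to build a large bank in room air and trust it because the cells grow well and keep their markers. That would probably leave you nothing to expose. By about passage 30, such cells still cover an insert, but they almost always detach within about two weeks of airlift. Lowering oxygen or supplying Y-27632 during differentiation does not save them.

Run the donors together, each with its own vehicle controls, but first change how you make the bank.

1. Keep the cells at 2% O₂ from the day of isolation, with 5% CO₂ and balance nitrogen, humidified at 37 °C. This choice matters most.
2. Expand on collagen I in 3:1 DMEM:F12 with 10% serum, standard cFAD supplements and 10 µM Y-27632. Mixed cell shapes are normal until passages 10 to 13. Freeze vials periodically.
3. Seed 200,000 cells/cm² on inserts. Once they are confluent, in two to four days, feed differentiation medium from below only.
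4. Differentiate in your ordinary incubator with Y-27632 still present, since late-passage sheets tend to develop gaps without it.
5. Before booking exposures, follow pilot inserts from each pig at the intended passage for at least three weeks, with and without inhibitor. Calculate resistance as (sample ohms − blank ohms) × membrane area. Good cultures can hold above 1,000 Ω·cm², while failing ones approach baseline by day 14.
6. Stain separately for cilia and mucins, expecting less differentiation than in young cultures.

Give every exposure group the same oxygen history. Baseline IL-8 in cultures grown at 2% may be only about a third as high, so mixing stocks could mimic or hide a dust effect.

The pilots matter because the evidence is limited and late cultures vary. Nobody knows the passage at which failure begins, and 2% is a starting point that has not been optimized.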